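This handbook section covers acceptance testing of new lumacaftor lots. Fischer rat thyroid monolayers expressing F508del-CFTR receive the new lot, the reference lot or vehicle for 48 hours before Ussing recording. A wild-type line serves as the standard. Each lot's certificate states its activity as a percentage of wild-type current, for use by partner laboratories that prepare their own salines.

1. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, deducting 4.9 mM KCl. Without phosphate, expect to lose up to about three quarters of the rescued current. The wild-type standard is spared, so a good lot looks weak even after normalization.
2. Add calcium from a separate stock to limit precipitation. Bring the mixture to pH 7.4 at 37°C and inspect it for cloudiness.
3. Build the chloride gradient with sodium gluconate, because phosphate helps only when apical sodium is present.
4. Stimulate all groups in identical solutions, then isolate CFTR current, I, with CFTRinh-172. Certify 100 × I(lot)/I(wild-type), listing reference and vehicle values too.
5. When establishing the assay, compare inserts with and without phosphate at constant potassium, chloride and pH. Published support is limited, so verify that corrected cells gain current while wild-type cells do not.
6. Print the bath recipe on the certificate so that partners can match it. Repeat phosphate-free measurements instead of rescaling them, since no general conversion factor exists.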